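Landmark distance is meant to tell us how well software aligns brain sections to an atlas. From my reading, it also contains the mistakes of the expert who placed the landmarks, and these can make a good algorithm look poor.

Nitrite is similarly used to follow benzene breakdown. Yet heavily diluted cultures can produce it before touching their benzene, probably by feeding on vitamins in the medium. In each case, one process gets billed for a shared total.

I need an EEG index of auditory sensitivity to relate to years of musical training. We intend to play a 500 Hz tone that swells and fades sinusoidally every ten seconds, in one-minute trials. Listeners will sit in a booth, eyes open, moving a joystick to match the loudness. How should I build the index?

Here too, something besides the target can feed the readout, because the behaviour shares the stimulus's period. A harmonic sum would correspond to the distance or the nitrite, and joystick tracking to the expert or the other food. I could mistake a difference in how musicians rate for keener hearing.

Neither analogy tells me where the excess lands. The limited EEG evidence puts it in the harmonics, with the fundamental largely spared.

I'll therefore score only 0.1 Hz against its adjacent bins, admitting harmonics only from no-rating runs in which they persist. First I'll filter out the brief responses to each swell, which can imitate a slow wave. That may leave no dependable fundamental. Before correlating anything with training, I'll require scores above zero across listeners and phase coherence above chance, and otherwise report no reliable response.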